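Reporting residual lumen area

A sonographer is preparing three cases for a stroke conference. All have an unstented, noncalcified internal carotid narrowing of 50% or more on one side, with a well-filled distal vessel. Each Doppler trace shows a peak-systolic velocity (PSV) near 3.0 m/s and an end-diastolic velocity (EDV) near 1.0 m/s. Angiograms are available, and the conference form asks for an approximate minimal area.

Matching velocities do not justify entering matching areas. In such stenoses, velocity follows length divided by area more closely than area itself. From roughly 7 mm upward, an extended plaque carries a faster jet than a compact one with the same opening, contrary to what resistance would predict.

For each case, select the diastolic projection showing the greatest lesion length. Record that length, L, in millimetres, including the mildly narrowed ends. Calculate area as 0.31 × L/(PSV − 2.02), then cross-check with 0.12 × L/(EDV − 0.63), reviewing the measurements after any large mismatch. Lengths of 10, 16 and 23 mm would give approximately 3, 5 and 7 mm², a twofold spread invisible on the traces.

The calculation needs velocities comfortably above the subtracted constants, and an answer larger than the healthy distal lumen must be rejected. Mark lesions below the approximate length cutoff as uncertain.

Support for this relationship is mixed. Compare your estimates with angiographic densitometry before reporting them routinely, and tell the conference that they are too approximate to settle management by themselves.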